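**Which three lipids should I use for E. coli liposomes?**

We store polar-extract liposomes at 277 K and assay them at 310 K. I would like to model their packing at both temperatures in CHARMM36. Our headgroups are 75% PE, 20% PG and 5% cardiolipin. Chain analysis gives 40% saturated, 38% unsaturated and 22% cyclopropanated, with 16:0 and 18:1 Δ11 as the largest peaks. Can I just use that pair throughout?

Your extract is 40% saturated, but that pair fixes the model at 50%. This alone could produce gel patches at your storage temperature.

Correcting saturation is only part of the job. Minor chains, such as short 16:1, vary in length and kink position and help keep the membrane fluid. With Δ11 as its only unsaturated chain, a model can remain too thick and ordered in the cold. Moving the kink toward mid-chain can compensate.

1. Make sure your three chain totals include all the minor peaks.
2. Represent unsaturated chains with non-native oleoyl, 18:1 cis-Δ9. Use cy17:0 cis-9,10 for the cyclopropanated class, since a ring farther down the tail favors ordering.
3. Match headgroups and chain classes together. Each class fraction is Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its number of chains in that class and Nᵢ its total chains, which is four for cardiolipin.
4. For your sample, take 75% POPE, 20% PG with two cy17:0 chains, and 5% cardiolipin with two 16:0, one oleoyl and one cy17:0. Saturation is (0.75 + 0.10)/2.10, or about 40%, with roughly 38% unsaturated and 21% cyclopropanated. The PG without a saturated tail makes this balance possible.
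5. Simulate this and a full-composition reference at several temperatures, including microsecond replicates at 277 K. Compare the values and temperature slopes of area, thickness and trans dihedral fraction. A bend at the cold end signals ordering, and a trans fraction near 65% suggests partial gel. An excess thickness of up to about 0.02 nm may remain.

Do not skip that comparison, because support comes from limited simulations and other groups' findings are mixed. The compensation is also only structural, so prefer the full composition for permeability, compressibility or lipid sorting around proteins. In Martini 3, expect the substitution to make the area too large.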